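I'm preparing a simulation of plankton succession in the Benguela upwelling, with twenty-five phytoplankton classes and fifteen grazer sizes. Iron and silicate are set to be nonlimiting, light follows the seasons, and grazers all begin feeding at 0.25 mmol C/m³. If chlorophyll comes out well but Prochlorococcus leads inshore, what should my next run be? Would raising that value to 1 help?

Iron or silicate shortage would normally head the list, but neither can limit your diatoms.

Either value would still impose one limit on every size of consumer. Moving a common safety net changes how much prey survives, while tending to leave the ablest competitor on top. Your small cells excel at nutrient uptake and are probably overprotected at both settings, so you could finish that sweep without diatoms and wrongly acquit grazing.

The change that can restore coastal diatoms is to give small grazers low thresholds and large grazers high ones. Use T = 0.012·V^0.27 mmol C/m³, which runs from about 0.04 to 3 for grazer volumes of 10² to 10⁹ µm³. Calculate ingestion from whatever preference-weighted food exceeds T. Run a coefficient of 0.025 too, retaining your current setup as the control. The scaling is provisional, and the largest diatoms may still vanish, so judge it on observed succession, cross-shelf composition and the zooplankton-to-phytoplankton carbon ratio.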